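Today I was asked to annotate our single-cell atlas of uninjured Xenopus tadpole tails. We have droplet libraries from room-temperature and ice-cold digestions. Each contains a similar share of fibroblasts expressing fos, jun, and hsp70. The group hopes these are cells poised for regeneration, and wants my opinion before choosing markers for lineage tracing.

What would make me believe they existed in the tail? The ice sample cannot settle it, since chilled cells may still switch on heat shock genes, along with genes peculiar to cold. That evidence comes from zebrafish alone, so I need a direct test. Meanwhile my annotation will read "origin unresolved."

I'll replicate both digestions with 10 mM 4-thiouridine for half an hour under foil. Label-free digests will reveal background and any effect of the dose. Intact tadpoles, labeled just as long and homogenized, will show which genes are rapidly made anyway.

The cells go into 80% methanol, then get 10 mM iodoacetamide overnight at room temperature, followed by DTT. Using bases of quality 20 or better, I'll compare each gene's T-to-C rate across conditions. Then I'll delete molecules with at least two conversions and recluster without touching the settings, trying neighboring thresholds too.

If these fibroblasts merge with the rest and their markers label strongly only during digestion, we probably created the state. If they persist, incomplete labeling or stress from cutting the tails could still explain them.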